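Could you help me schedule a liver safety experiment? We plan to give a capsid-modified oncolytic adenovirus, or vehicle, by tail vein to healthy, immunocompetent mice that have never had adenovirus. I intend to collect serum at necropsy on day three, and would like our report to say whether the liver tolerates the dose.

Add a 12-hour bleed, and compare ALT and AST with vehicle at both times. Some such vectors cause an early rise that can vanish by day three, while others injure the liver late. Late findings vary among laboratories, so pilot your own vector, dose and strain.

Should only the first sample be high, you could safely report "a transient enzyme rise, likely due in part to capsids killing liver macrophages". Calling that cause established, or the vector harmless to the liver, would go too far. Collect both samples before judging tolerability.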